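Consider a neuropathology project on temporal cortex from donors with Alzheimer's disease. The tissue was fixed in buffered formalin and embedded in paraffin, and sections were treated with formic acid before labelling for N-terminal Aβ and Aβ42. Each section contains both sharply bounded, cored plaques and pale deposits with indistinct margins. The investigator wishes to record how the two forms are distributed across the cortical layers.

The natural first step is to classify each deposit by appearance and tally the classes by layer, and this is appropriate. Diffuseness deserves suspicion in APP knock-in mouse brain, where paraformaldehyde followed by formic acid can blur plaques, and Bouin's or Davidson's fluid is the better fixative. These specimens are human, however, and human plaques tolerate routine fixation and formic acid. Keep the existing protocol, apply consistent criteria for diffuse and cored plaques, and report the density of each per layer for every donor.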